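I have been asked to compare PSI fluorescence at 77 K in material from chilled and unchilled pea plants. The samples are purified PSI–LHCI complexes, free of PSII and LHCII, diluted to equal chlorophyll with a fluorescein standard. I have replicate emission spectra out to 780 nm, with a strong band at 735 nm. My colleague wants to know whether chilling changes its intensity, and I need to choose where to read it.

Do I need to move off the peak? In a frozen leaf, PSII's long tail runs underneath the PSI band and outlasts it. There I would locate the Fv/Fm minimum, near 750 nm, and fit the leftover PSII share. But these complexes contain no PSII, so there is no such tail and nothing to correct. Moving would only cost signal. I will read the 735 nm peak as usual, subtract the buffer blank, normalise to fluorescein, and compare chilled with unchilled preparations across replicates.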